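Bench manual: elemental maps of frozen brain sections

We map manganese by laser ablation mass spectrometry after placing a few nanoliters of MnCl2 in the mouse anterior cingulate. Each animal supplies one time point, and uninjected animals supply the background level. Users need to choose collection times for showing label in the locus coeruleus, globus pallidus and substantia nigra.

1. Do not assign the farthest target the latest collection. At roughly 5 mm/h, manganese reaches the brainstem within about two hours.
2. Collect at 6 h for the locus coeruleus, because direct targets tend to fade as the cortical deposit empties.
3. Collect at 24 h for the nearer pallidum and nigra, which keep gaining, possibly through the heavily loaded striatum.
4. Measure all three regions and the injection site at both times, subtracting background. These directions come from limited MRI evidence, so verify them and the source's decline.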